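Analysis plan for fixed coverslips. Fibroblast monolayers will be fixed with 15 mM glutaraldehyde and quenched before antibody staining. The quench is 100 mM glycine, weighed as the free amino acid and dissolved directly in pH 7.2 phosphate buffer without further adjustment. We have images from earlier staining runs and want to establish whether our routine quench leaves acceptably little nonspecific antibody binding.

We will use the customary excess. A larger dose can backfire when the amine is supplied as a hydrochloride, or neutralized with hydrochloric acid, because the accompanying salt can slow its reaction with glutaraldehyde. Free glycine dissolved directly in buffer brings no counterion and adds almost no ionic strength, so a salt-matched concentration series is unnecessary.

Coverslips will be quenched for the usual time and washed. We will subtract unstained fluorescence from secondary-only fluorescence and accept the protocol if the remainder is small relative to specific staining.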